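A yeast breeder would naturally assume that strains for a cheap industrial broth should be evolved in that broth. Yet in wood pulping liquor with only mineral supplements, yeast can become tolerant while leaving the sugar xylose uneaten, probably because undernourished cultures stall before they reach it.

Microbiologists meet something similar when they feed tryptophan to a skin yeast to test its pigment production. A capable strain can look feeble on a sparse agar, possibly because no sulfur is added. In each case, providing the starting material doesn't provide everything needed to use it.

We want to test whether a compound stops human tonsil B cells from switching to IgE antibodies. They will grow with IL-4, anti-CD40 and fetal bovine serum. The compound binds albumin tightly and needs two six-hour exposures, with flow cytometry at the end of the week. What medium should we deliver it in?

Avoiding albumin invites a minimal medium, and minimal media can hide what cells are able to do. The two stimuli, like the xylose or tryptophan, would still be there, but serum's other contributions would not. IgE might sink even in controls, leaving little inhibition to measure.

For mouse B cells, the missing support is hormonal. Without serum's glucocorticoids, two six-hour breaks reduce IgE although IgG1 looks normal, and about 100 ng/mL dexamethasone restores it with no added protein. Human cells may differ, so run a pilot. Divide each donor's cells among continuous serum, serum-free breaks, and breaks with dexamethasone at several doses around that figure, keeping stimuli, washes and solvent equal. If IgE drops and recovers, deliver both compound and vehicle with the dose that matches continuous serum.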